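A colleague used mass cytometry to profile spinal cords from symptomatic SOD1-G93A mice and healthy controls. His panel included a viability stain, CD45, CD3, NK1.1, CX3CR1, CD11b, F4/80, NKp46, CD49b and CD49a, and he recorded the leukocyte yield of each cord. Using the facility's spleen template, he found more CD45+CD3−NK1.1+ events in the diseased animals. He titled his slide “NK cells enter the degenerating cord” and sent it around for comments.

Most people would first repeat the staining with more Fc block and an isotype control. Even a clean, reproducible result would leave the title unsupported. In symptomatic cord, microglia and CD45-high F4/80+ myeloid cells can themselves be NK1.1-positive. Microglial upregulation of the encoding gene, Klrb1c, points to real expression, which metal-tagged antibodies detect just as fluorescent ones do. Retitling the slide “innate lymphoid cells” would not help.

His existing files allow a better analysis:

1. Start from live CD45+ singlets and assign lineage without using NK1.1. Separate CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidate lymphocytes. This step matters most.
2. Inspect F4/80 in both CD45-high groups and treat positive cells as myeloid. Do not exclude on CD11b alone, since that would remove mature NK cells.
3. Set an NK1.1 threshold for each compartment against its own background, ideally using a sample stained without that antibody.
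4. Count nonmyeloid CD3−NK1.1+NKp46+CD49b+ events as NK cells. Use CD49a to distinguish type 1 innate lymphoid cells, and list CD3+NK1.1+ presumptive NKT cells separately.
5. Convert compartment frequencies to totals using the leukocyte yields, then multiply each total by its NK1.1+ fraction. Divide each compartment's disease-minus-control difference by the overall difference to obtain its share of the rise.
6. Overlay the template's original population on CD45 versus CX3CR1. Real NK accumulation should remain after the myeloid events are removed.

He should then check NKp46 in sections, with spleen as a positive control, and measure Klrb1c in sorted myeloid cells. These checks matter because the evidence comes from small groups in one model, and other laboratories do report NK infiltration. Meningeal cells and NK cells with reduced NKp46 could also escape detection.

For now, the slide should say that CD45+CD3−NK1.1+ cells increased, and that this gate does not distinguish NK cells from microglia, macrophages or other innate lymphoid cells.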